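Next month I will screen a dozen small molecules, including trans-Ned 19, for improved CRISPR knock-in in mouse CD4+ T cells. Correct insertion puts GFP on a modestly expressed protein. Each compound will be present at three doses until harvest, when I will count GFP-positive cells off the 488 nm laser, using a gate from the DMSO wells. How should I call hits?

First run mock-edited cells, given no GFP donor, with DMSO or each compound's top dose, handled like the screen. Trans-Ned 19 adds green signal in these cells without UV, and other fluorescent compounds perhaps do too. Any unedited cell pushed past your DMSO gate will score as a knock-in.

Where treated controls match DMSO, keep the shared gate. Where they shift, one serviceable approach is to gate each dose on donor-free cells given that compound at that dose. Advance the compounds that still beat DMSO.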